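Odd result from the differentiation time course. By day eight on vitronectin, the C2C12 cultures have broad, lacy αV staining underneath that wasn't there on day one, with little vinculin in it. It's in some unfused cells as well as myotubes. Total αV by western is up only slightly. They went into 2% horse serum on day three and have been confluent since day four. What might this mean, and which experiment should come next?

These are most likely αVβ5 reticular adhesion networks, which contain little vinculin. On vitronectin, C2C12 start with focal adhesions and build large networks over roughly ten days even in growth medium, so your timing fits. Redistribution of existing αV would explain your western.

There are three plausible drivers:

1. Time on vitronectin is my best bet, perhaps helped by confluence, because your unfused cells have them too.
2. Differentiation may contribute, since unfused cells can already be myogenin-positive.
3. The serum switch may have changed the ligands available or reduced contractility.

First, stain day-eight cultures for αV, vinculin and stonin1, imaging the basal surface. Lace with stonin1 and little vinculin would confirm the identity. Clathrin or AP2 usually marks only scattered plaques within these networks, so measure it separately. Also check whether the lace lies under cells or is material left behind on the surface. If stonin1 is absent, try β3 and fibronectin.

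Then run one experiment on the same vitronectin coating, comparing sparse and confluent cultures in both growth medium and horse serum. Fix at days two, four, eight and ten, and score lace area per cell area alongside myogenin. Lace that grows in sparse, myogenin-negative cells points to time, lace only in dense cultures to crowding, and lace in horse serum regardless of myogenin to the medium. Seed the sparse wells very thinly, because C2C12 fill in fast. Add wells of thin fibrillar collagen I in growth medium, where networks usually form within three days: lace there before confluence would show that differentiation isn't required. If the lace tracks myogenin, test that link with myogenin siRNA.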